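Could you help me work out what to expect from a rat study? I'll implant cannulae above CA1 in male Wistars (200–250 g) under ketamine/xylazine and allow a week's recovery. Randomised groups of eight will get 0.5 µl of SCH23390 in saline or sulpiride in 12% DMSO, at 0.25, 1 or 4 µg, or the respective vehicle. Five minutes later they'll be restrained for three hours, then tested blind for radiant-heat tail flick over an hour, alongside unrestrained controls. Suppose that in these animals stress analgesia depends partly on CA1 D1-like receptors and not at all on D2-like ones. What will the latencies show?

The tail-flick test was developed for lightly held rats, and it relies on an intact spinal reflex and a comparable starting tail temperature. I first wonder whether surgery, DMSO or the antagonists could slow movement enough to look like analgesia. A week should clear the anaesthetic, each drug has its own vehicle group, and these small hippocampal doses are unlikely to impair a spinal reflex three hours later. Motor impairment would also lengthen latencies, whereas blocking analgesia should shorten them.

Three hours of restraint can change tail blood flow and temperature, which could contribute to the difference from unrestrained rats. But all the restrained groups share that, and the drug would need to shift tail temperature by several degrees to mimic a substantial reversal. That seems unlikely from CA1.

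I also wonder whether SCH23390, which is fairly short-acting, will last. It may have largely cleared by testing, but it is present at a high local concentration as the stress response develops. Fading blockade could reduce the effect, though I wouldn't expect it to erase it.

So I expect both restrained vehicle groups to have clearly longer latencies than unrestrained controls, most obviously soon after release and probably waning over the hour. SCH23390 should shorten those latencies in a dose-related way, most clearly at 4 µg and perhaps negligibly at 0.25 µg, while leaving them above unrestrained values because the dependence is only partial. All three sulpiride groups should resemble their restrained DMSO controls.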